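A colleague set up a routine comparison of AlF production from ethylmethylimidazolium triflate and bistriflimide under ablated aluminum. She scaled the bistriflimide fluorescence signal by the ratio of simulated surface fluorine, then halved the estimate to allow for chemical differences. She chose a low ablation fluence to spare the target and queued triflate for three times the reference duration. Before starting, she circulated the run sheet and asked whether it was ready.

As queued, this run could leave triflate lost in the noise. The weak step is treating chemistry as a factor of two on top of exposure. Although both anions present CF₃ groups to a similar extent, triflate should be expected to give a tenth of the AlF or less. No blanket discount repairs the calculation, since tetrafluoroborate errs the other way, roughly equaling bistriflimide with far less fluorine exposed.

She should replace her estimate with the measured response for triflate itself, r = 0.07–0.10. Matching the reference's signal-to-noise takes 1/r times as long under signal shot noise and 1/r² under background noise. At the cautious end, her factor of three becomes about 14 or 200.

She should also begin near 42 J/cm², switch between the liquids without changing fluence, and integrate each delay scan only up to the return of wall-scattered AlF.

The range has a narrow evidence base, so those first paired scans should test it. Triflate's stronger coordination may trap aluminum, but that is unproven and cannot supply a numerical correction.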